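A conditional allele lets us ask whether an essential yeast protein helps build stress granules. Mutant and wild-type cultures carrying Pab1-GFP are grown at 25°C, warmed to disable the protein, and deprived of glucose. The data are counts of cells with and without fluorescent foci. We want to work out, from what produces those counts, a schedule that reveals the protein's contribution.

Limit the warming to about 10 minutes, using medium already at 37°C. This follows because the count reflects both how much functional protein remains and how well heated cells can assemble granules. An hour at 37°C can lower both, leaving wild type and mutant similarly blank. Wild type isolates the second effect, so its induction (percent with foci starved minus percent fed) should stay near its unwarmed value. Check this, since the timing evidence is limited. If induction falls, reduce the heat, because longer starvation lets granules dissolve. For slowly inactivated alleles, try an hour at 33°C.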